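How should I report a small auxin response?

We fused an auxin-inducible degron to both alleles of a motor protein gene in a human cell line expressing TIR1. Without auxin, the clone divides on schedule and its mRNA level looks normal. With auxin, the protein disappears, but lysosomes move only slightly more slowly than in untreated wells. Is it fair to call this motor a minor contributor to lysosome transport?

Best answer: You can't tell yet. Like a replacement promoter, a degron can weaken a gene before you flip the switch, through tag interference or degradation without auxin. Normal mRNA and division don't exclude either.

Add back an untagged copy under its native promoter. Track lysosomes in that line, your clone and the untagged parent, each with and without auxin. If your untreated clone is already slow and the add-back restores speed, your comparison missed part of the motor's contribution. Estimate the total by dividing the treated clone's speed by the treated parent's.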